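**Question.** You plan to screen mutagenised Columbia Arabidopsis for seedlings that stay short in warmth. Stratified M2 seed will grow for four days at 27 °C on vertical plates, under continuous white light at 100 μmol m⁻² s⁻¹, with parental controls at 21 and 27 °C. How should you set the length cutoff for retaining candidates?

**Model answer.** A cutoff assumes that responders and nonresponders look different. Wherever another environmental input suppresses the selected trait, normal individuals resemble defective ones, and no threshold separates them well.

Under this lighting, young wild type lengthens by only about a fifth in warmth. A strict cutoff would lose mutants, while a generous one would retain many normal plants.

First choose intensity, schedule and photoperiod jointly. In continuous light, use about 10 from germination, or keep 100 and give four days at 21 °C before four at 27 °C. Bright short days can also work. Do not rely on cry1 as a high-response standard: its percent response appears to drop below wild type's in both improved continuous-light regimes, for unknown reasons. Measure at least 30 parental seedlings per temperature in three biological replicates, then place the cutoff between the two distributions.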